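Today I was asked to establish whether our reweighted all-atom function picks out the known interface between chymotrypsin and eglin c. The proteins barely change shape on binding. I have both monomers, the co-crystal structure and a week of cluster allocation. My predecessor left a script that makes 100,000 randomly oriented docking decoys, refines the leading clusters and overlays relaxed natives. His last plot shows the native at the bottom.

That plot tells me the native beats whatever he happened to find. Refinement reaches only about 3–4 Å, so deeper funnels could remain unvisited. Extra polishing or matching half-runs would not exclude them. My main job is to search properly for rivals, which calls for replica exchange.

1. I will set up low-resolution, rigid-body replica-exchange Monte Carlo with unbiased moves in RosettaScripts.
2. A pilot scan will give me three temperatures, the coldest mostly bound and the hottest mostly unbound, with overlapping energies and about 25% swap acceptance.
3. To stop drifting, I will apply a harmonic penalty beyond a centre separation of R1 + R2 + 8 Å, each R being a partner's largest centre-to-surface distance.
4. I will run four independent, randomly started simulations of five million steps, attempting swaps and saving every 1,000. Two will have the contact reward capped at −10, since no cap overfavours large interfaces while a cap erases local differences.
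5. After removing the hottest level and interchain scores above +10, I will refine everything, because coarse ranks are unreliable. I should allow for up to 40,000 poses.
6. My reference will be 1,000 identical refinements of the same monomers superimposed on the crystal.
7. I will plot interface energy, meaning complex minus separated partners, against interface RMSD. Decoys below both the reference's median energy and its 75th-percentile RMSD count as native recovery.

I need repeated binding and unbinding, the same regions across simulations, and dense funnels, since isolated low points suggest undersampling. Identically refined ZDOCK poses would be a cheap, gentler complement.

Convergence with the native clearly lowest earns a pass. A clearly deeper rival from any search means failure, though I will check the reference for backbone clashes. Anything else is inconclusive. A pass stays provisional, because the coarse score can miss all-atom minima, and support for this approach comes from older energies and fixed backbones, with no established false-pass rate.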